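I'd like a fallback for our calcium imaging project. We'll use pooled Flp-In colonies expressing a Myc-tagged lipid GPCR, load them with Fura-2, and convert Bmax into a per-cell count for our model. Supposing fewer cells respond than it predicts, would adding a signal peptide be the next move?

Both your prediction and your fallback concern the average, whereas your outcome is a head count. Raising an average can just give more to those that already have plenty. If your pool contains receptor-negative cells, the model will overpredict responders, and a signal peptide could lift Bmax while leaving the unevenness intact.

Resistant cells with the same insertion site needn't express alike. With certain receptors they range from undetectable to very bright, and we don't know why. Until you've looked, assume no particular shape, and model wide mixtures with a quarter or half negative as well as a narrow peak.

Your next experiment should be surface Myc staining on chilled live cells, gated against the parental line. If the profile is broad, put it into the model, scaled to your bulk mean. If you need uniform cells, try sorting the brightest tenth, then remeasure both Bmax and the distribution.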